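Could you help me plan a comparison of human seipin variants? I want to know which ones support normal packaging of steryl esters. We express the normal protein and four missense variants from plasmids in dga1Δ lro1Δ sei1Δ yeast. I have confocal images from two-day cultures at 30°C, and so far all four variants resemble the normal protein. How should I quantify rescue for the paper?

Regrow the panel at 37°C for 24 hours before scoring rescue. Your host makes no triacylglycerol, and at 30°C its droplets are so sparse and small that having no seipin looks nearly normal. A dead variant could pass as functional. Warmer cells accumulate more steryl ester and more droplets, and those without working seipin develop an obvious mixture of minute and giant ones.

1. Assemble the variants, normal human seipin, yeast SEI1 and empty vector in your host. Add the dga1Δ lro1Δ parent carrying empty vector. Use three or more independent transformants of each.
2. From overnight cultures, seed selective, inositol-free synthetic medium containing 2% glucose at OD600 0.1. Give them 24 hours at 37°C and 200 rpm, with duplicates at 30°C.
3. Verify that all are stationary and alive. Check protein levels too, because a missense variant may be unstable when warm.
4. Label with BODIPY 493/503 at 1 µg/mL and image through entire cells, using super-resolution if you have it.
5. Threshold maximum projections and split touching objects by watershed. Record the ellipse major axis for those with circularity 0.8–1.0, and look through the remainder for clumps.
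6. Collect roughly 1,500 diameters per construct and droplet counts from 100 or more cells, zeros included.
7. Plot diameters in 0.05 µm bins and compare Gaussian with log-normal fits using Akaike's criterion. Rescue means that both extremes recede toward the parent's bell shape. An average can hide that change.

Call a variant functional only if warming increases the parent's droplet count and the seipin-null vector control is unmistakably defective. The support for this approach comes from yeast seipin complex mutants, so check that normal human seipin rescues at 37°C before ranking variants against it. Heat also shifts phospholipids, acyl saturation and diacylglycerol, so avoid attributing a failure solely to steryl ester load.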